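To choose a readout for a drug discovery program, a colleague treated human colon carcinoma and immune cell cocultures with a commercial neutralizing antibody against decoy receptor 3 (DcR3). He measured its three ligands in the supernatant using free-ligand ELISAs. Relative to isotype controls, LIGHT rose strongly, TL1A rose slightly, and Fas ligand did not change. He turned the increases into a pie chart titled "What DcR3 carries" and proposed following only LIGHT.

The chart assumes that the antibody empties all three pools to the same degree. Before turnover is considered, each slice represents the amount bound multiplied by the proportion released. The same picture could appear if DcR3 carried mostly Fas ligand and the antibody failed to remove it. Neither the supplier's neutralization claim nor overlap among the binding sites rules this out. Such selectivity rests on thin evidence from a different receptor, so it needs testing for DcR3.

The essential missing experiment is a release assay for each ligand. He should immobilize recombinant DcR3, block the wells, and let ligand bind before any antibody is present, because the reverse order measures prevention. Two hours at room temperature with 2 ng/ml is a reasonable first attempt. Wells then spend about six hours in that same ligand concentration, alone, with isotype IgG, or with anti-DcR3 titrated around the coculture dose. Following a wash, biotinylated anti-ligand antibody and streptavidin-HRP reveal what stayed behind. Provided the signals are clear and unsaturated, he can subtract background and take 1 − (antibody signal / isotype signal) as the proportion released.

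His ELISAs need two further controls, although neither proves release. Standards containing anti-DcR3 should match ordinary standards. Standards containing excess DcR3 should read near background, with roughly Kd / (Kd + R) remaining free, where R is the molarity of receptor sites.

He should then replace the pie chart with three separate verdicts. Where a ligand is released on the plate and increases in culture, sequestration is supported, but its scale is not established. Where it is released and does not increase, either little was held or it disappeared quickly. Where it is not released, an unchanged level settles nothing.

Should Fas ligand fall into that last group, he can measure its complexes with DcR3, use an agent verified to displace it, or knock out DcR3 before narrowing the program to LIGHT.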